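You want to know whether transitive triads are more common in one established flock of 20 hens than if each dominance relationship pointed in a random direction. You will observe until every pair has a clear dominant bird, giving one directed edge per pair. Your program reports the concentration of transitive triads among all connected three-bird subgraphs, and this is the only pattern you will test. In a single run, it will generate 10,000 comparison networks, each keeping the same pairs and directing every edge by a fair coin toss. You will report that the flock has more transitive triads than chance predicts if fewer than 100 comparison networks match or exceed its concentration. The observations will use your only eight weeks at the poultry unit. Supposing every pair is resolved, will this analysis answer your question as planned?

With every pair resolved, my 20 hens give 190 edges and 1,140 trios, each of them connected and either transitive or cyclic. A concentration can move because its denominator moves, but here that denominator is 1,140 in the flock and in every comparison network. A higher concentration can only mean more transitive triads. Nor will I be manufacturing transitivity by filling gaps from a presumed rank order, because each pair is settled by observation.

Are coin tosses the right comparison? Six of the eight ways to direct a trio are transitive, so the random networks will average 75 percent. A few generally dominant hens could lift my flock above that, but this would be an explanation of the excess, and I am asking only whether there is one. Preserving each hen's number of subordinates would actually ruin the test, since in a complete network those numbers fix the transitive count exactly. Independent tosses let the count vary, and they are just what my question means by chance.

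Trios share edges, so I cannot regard them as 1,140 fully independent observations. The simulated networks share edges in the same way, however, which builds that dependence into the comparison. I am testing one pattern once, so there is no selection among results. My cutoff is about one percent, and 10,000 networks estimate a probability near that to roughly 0.1 percentage points, which matters only for a borderline outcome.

Since I have only these eight weeks, I also care whether a real hierarchy could be missed. The random count averages 855 with a standard deviation near 15, putting the threshold around 890, or 78 percent. Established hen flocks usually have pecking orders, and even one with a fair number of irregular relationships should clear that. I expect a positive result, though it would not tell me how the order arose.

Given that every pair is resolved, I am confident the analysis answers my question, and I will go ahead as planned.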